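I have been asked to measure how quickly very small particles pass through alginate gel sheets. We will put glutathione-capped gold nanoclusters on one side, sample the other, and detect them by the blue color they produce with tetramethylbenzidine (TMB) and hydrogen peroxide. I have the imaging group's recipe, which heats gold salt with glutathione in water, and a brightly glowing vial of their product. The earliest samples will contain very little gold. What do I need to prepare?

Most people would copy the imaging recipe and develop the color for longer. But the blank also turns blue with time, and that recipe was designed for luminescence. It leaves the mixture near pH 2, whereas growth at about pH 10 should give me roughly 30 times the catalytic activity. Size and ligand content are similar either way, so neither would warn me of a slow batch.

For 20 mL, I will mix 14.72 mL water with 2.00 mL fresh 20 mM HAuCl₄ and quickly add 3.00 mL of 20 mM reduced glutathione. Then comes the addition that matters most: 280 µL of 1 M NaOH, before any heating. I will check for pH 10, adjust if necessary, and stir at 500 rpm and 70 °C for 24 hours. Borohydride and ethanol stay out because they give less active clusters.

Cleanup takes three exchanges into phosphate-buffered saline on 10 kDa centrifugal filters, at 5,000 × g for 15 minutes each, followed by 0.22 µm filtration.

The color reaction still needs acid, since it slows at neutral pH. I will therefore read everything in TMB with 1 M peroxide at about pH 3, taking the initial linear slope at 652 nm and subtracting a cluster-free blank. Any sample whose trace bends early gets diluted.

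The evidence for the gain is limited, so I will also grow a small batch without NaOH and compare the two at equal gold concentration. If they are close, I will recheck the growth pH and try several doses of base, since 10 may not be the optimum.

Because size matters for transport, I will confirm cores near 1.7 nm by electron microscopy. Finally, I will prepare standards from the faster batch in liquid that has contacted the gel, so that I can convert my slopes into concentrations.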